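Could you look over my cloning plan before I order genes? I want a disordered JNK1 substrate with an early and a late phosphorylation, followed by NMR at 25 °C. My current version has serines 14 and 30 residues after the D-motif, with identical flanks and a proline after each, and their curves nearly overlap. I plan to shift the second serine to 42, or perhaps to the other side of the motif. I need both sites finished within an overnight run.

I would order a different pair of genes. Shifting from 30 to 42 keeps you within the range, roughly 13 to 43 residues, where JNK1 cares little about distance. Your curves probably overlap because the acceptors and flanks are the same, and these largely set the rate. Crossing to the upstream side would slow the site severely, and it might not finish overnight.

1. Keep your spacing, prolines and identical flanks. Change the serine at 30 to threonine, which should make it the late site.
2. Order the reciprocal construct too, with threonine at 14 and serine at 30.
3. Assign peaks with single alanine mutants and fit each curve to p(t) = 1 − exp(−kt).
4. Calculate r = k_fast/k_slow for both constructs. Late occupancy will be 1 − 0.1^(1/r) when early occupancy is 90%.
5. Make sure that 3/k_slow, the time to about 95%, fits your run.

Results vary between labs, and most support comes from c-JUN. The reciprocal construct is your check, because the lead should follow the serine.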